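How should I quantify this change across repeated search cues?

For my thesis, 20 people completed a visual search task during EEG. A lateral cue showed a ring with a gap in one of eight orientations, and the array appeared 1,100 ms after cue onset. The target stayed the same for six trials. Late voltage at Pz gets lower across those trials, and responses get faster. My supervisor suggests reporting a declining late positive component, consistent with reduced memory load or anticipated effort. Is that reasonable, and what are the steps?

Your cues are gapped rings, and for simple shapes like these, conventional late positive component (LPC) scoring is appropriate. Trouble arises with object photographs, where the same window can contain a frontocentral negativity that shrinks with repetition, raising voltage and falsely suggesting extra effort. You showed no photographs, so follow your supervisor's advice.

1. Apply an averaged-mastoid reference and a baseline covering the last 200 ms before the cue. Merge left and right target trials for the LPC.

2. Make the routine descriptive figure, with Fz, Cz and Pz averaged over all repetitions and a map of 475–700 ms. You should see a centroparietal positivity.

3. For every participant, compute mean voltage at each of the six presentations. Use your planned centroparietal sites and window. If you had none, Pz over 475–700 ms is sensible, provided the collapsed figure agrees. Do not pick whichever window gives the largest repetition effect.

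4. Enter the values into a repeated-measures ANOVA with the Greenhouse–Geisser correction. Presentations one and two should remain separate levels, although you can bin later ones if they are noisy.

5. Summarise the change as the average of presentations two through six minus presentation one. A negative value means a smaller LPC.

6. Support the memory interpretation with response times, accuracy and contralateral delay activity. For the latter, go back to the side-specific trials and subtract ipsilateral from contralateral voltage at PO7/8 and P7/8 between 300 and 1000 ms. That interval skips the N2pc at 200–300 ms and ends before your array. Expect the difference to get smaller across the run. The frontal P170 may stay flat, so your argument should not depend on it.

If the test bears out the drop you describe, report that the LPC declined with target repetition, consistent with lower memory load or anticipated effort. The LPC alone cannot distinguish those two explanations.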